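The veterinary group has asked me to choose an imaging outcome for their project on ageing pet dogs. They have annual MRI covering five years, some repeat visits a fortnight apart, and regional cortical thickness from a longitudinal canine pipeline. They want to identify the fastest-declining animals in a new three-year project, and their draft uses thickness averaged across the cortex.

I can't assume the average wins just because it looks steady. It also smooths away regional differences in how dogs decline. In healthy adult humans, that loss roughly balances the noise removed, leaving the mean around or somewhat above the middle region. I don't know whether the balance holds for dogs or this software, so I need both quantities.

I'll use animals with at least four scans across the full five years, remove curved age trends, sex and scanner effects, and fit slopes in percent per year. Their variance gives S, slightly inflated by leftover noise and possibly reduced by frail dogs dropping out. The fortnight pairs give E, which is half the variance of their percentage differences.

For two scans three years apart, the squared deviations of the times sum to 4.5, so I'll compute S/(S + E/4.5) for the mean and every region. I'll inspect S and E separately to see what averaging actually did.

Before naming a winner, I'll ask other veterinary centres for data and recalculate. Our ordering could easily be peculiar to our dogs.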